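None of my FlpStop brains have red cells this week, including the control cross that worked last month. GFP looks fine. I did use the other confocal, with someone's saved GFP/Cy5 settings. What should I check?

Check the saved settings first, because a GFP/Cy5 configuration will almost certainly miss tdTomato. The Cy5 channel excites at about 633 to 640 nm and collects above roughly 650 nm, whereas tdTomato excites best at 554 nm and emits at 581 nm. That would explain normal GFP with no red, even in your control, and your brains are probably fine.

Add a channel using the 561 nm laser (543 or 552 nm also works) and collect at about 570 to 630 nm. A tdTomato, Cy3 or Alexa 568 preset is a good starting point. Make sure that the laser is actually on and the dichroic matches it, and scan sequentially with GFP to avoid bleed-through. If you stained for tdTomato, match the channel to your secondary, since the Cy5 settings would only be right for something like Alexa 647.

The quickest test is to look at this week's control through the eyepieces with the red filter cube. If you see red cells, the problem is in the acquisition. Last month's positive slide, if you kept it, is also useful for setting laser power and gain. Then reimage this week's slides, which should be fine if they have been kept cold and dark. The existing files won't be scorable for tdTomato.

If the old slide is bright on the corrected settings and the new ones are still blank, look at what this week's samples shared. Dissect a few control brains and view them unfixed. Red cells there point to processing, so make fresh fixative and check any antibodies. No red there points to the flies, most likely a missing UAS-Flp or FlpStop chromosome, since GFP only confirms the driver and its own reporter. In that case, recheck the parents and balancer markers and reset the cross.

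Once it works, save the configuration under your own name. Most confocal software can also reload settings from a good image, which saves rebuilding them next time.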